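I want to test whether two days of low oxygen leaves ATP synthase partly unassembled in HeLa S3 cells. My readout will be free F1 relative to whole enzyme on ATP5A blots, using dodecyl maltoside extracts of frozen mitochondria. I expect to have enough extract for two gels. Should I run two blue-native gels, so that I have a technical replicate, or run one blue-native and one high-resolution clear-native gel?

A replicate would faithfully repeat any band that the method creates. That matters here, because some extracts like mine show free F1 on blue-native gels, probably released by the Coomassie. I need one gel of each kind.

I'll load equal protein from the same extracts and follow the whole clear-native recipe, with no Coomassie, a glycerol and Ponceau S loading mix, and anionic plus neutral detergents in the cathode buffer. Similar F1-to-holoenzyme ratios would implicate the sample or its preparation. If the ratio is lower on clear-native, I'll try that method first for the oxygen comparison.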